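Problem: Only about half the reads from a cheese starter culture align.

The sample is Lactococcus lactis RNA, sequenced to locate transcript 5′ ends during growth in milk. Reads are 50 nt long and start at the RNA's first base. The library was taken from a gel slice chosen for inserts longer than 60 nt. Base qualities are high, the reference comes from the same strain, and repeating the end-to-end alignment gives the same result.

Inserts much shorter than the slice implies can persist in a gel-purified library, and their reads continue into adapter that cannot align. To confirm this, inspect rejected reads for a recurring sequence after a genomic prefix. Cut that sequence and everything beyond it, then realign. Alternatively, match progressively shorter 5′ prefixes exactly, down to roughly 14–16 nt. Tabulate start positions by insert length, keeping prefixes with no adapter after them apart. Do not settle for the half that already aligned, because the missing reads may represent other loci.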